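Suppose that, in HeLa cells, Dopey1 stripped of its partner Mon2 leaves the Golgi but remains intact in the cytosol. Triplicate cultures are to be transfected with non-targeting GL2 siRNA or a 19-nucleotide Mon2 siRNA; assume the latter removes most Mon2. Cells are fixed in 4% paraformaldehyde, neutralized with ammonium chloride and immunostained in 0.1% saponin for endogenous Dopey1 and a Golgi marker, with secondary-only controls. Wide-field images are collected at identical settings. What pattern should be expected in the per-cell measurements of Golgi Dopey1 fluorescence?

In GL2-treated cells, Mon2 holds Dopey1 at the Golgi, so its staining should form a concentrated perinuclear pattern overlapping the marker. Removing most Mon2 releases that pool into the cytosol. The marker still defines where to measure, even when Dopey1 no longer outlines the organelle.

Because the released protein remains intact, it is worth asking whether it could hide the loss. Paraformaldehyde fixes much of it in place before saponin is added, and a wide-field microscope collects light from cytosol above and below the Golgi. However, the Golgi occupies only a small fraction of the cell's volume. Protein that was concentrated there becomes spread over the whole cytoplasm, and only a small share remains in the measured region. This sets a floor under the signal but will not erase the difference. Secondary-only controls estimate the nonspecific background from the detection reagent, and subtracting nearby cytoplasmic intensity removes much of the diffuse contribution.

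Individual cells will vary in Dopey1 abundance and siRNA uptake, so the distributions may overlap, with a few poorly transfected cells resembling controls. The three cultures should serve as the replicates for comparison.

The expected pattern is a clear downward shift in Golgi Dopey1 fluorescence after Mon2 knockdown in each replicate, with most cells approaching the surrounding cytoplasmic level. Whole-cell Dopey1 fluorescence should change much less, so the fraction at the Golgi will fall as well.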